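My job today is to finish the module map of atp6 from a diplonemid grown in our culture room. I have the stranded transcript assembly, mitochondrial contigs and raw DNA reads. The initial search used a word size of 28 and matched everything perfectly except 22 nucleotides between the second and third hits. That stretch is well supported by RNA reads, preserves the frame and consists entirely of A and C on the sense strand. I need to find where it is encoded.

Folding this stretch into a neighbour as an edited end could erase a real module. That explanation applies when clustered A-to-I and C-to-U changes stop an alignment before the module ends, and then the remedy is to extend both neighbours while allowing those substitutions. But those edits leave G and T in sense cDNA, and my stretch contains neither. Appended uridines would also appear as T. These bases should therefore be present unchanged in the DNA, and if they continued either neighbour, the perfect alignment would simply have run on.

A separate short module is the sensible reading, and a 28-base seed could never have found a 22-base match. I'll run an ordinary exact search on both strands of the contigs, with low-complexity filtering off, and then on the raw DNA reads if necessary. For any hit, I'll check DNA support and look for precursor RNA reads carrying its flanks. A supported locus goes into the map as a new module. If none turns up, I'll leave the stretch unassigned, since its chromosome may not have been sampled.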